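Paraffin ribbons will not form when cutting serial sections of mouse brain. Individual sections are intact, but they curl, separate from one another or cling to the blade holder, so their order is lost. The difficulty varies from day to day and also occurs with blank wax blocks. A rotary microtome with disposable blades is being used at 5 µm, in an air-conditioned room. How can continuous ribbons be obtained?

Static from dry air is the likeliest cause, given the clinging and daily variation. Work through these on a blank block:

1. Breathe gently on the block and blade. If that helps, raise local humidity to 40 to 60% or use an ioniser, and shield the microtome from draughts.
2. Trim the top and bottom edges parallel to each other and the blade, so successive sections join.
3. Adjust block temperature. Chill on wet ice for 10 minutes, but allow slight warming if sections cut well without sticking together.
4. Clean wax from the holder, fit a fresh blade, and check the clearance angle, usually about 5°.

Cut steadily, holding the first section with a damp brush. If ribbons still separate, coat the top and bottom edges with softer wax, or collect sections singly onto numbered slides.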